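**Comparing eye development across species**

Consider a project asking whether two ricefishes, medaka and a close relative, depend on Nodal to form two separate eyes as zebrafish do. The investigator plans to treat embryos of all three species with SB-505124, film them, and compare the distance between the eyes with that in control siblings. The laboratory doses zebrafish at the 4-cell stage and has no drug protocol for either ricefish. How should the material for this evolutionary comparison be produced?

Eye spacing can be measured only in embryos that survive to form eyes. Dosing every species at the 4-cell stage looks like the fairest design, but medaka embryos can disintegrate if Nodal inhibitor is applied ahead of the blastula stage. The effect is unexplained, and the sparse evidence comes from Cab medaka alone. In other strains and related species it is a risk to plan around. Keep the 4-cell start for zebrafish, and begin both ricefishes at blastula.

For medaka, part the eggs with forceps and culture them at 28 °C in 24-well plates containing 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. At stage 11, bring SB-505124 to 7.5 µM and give controls matched solvent. Record at 5-minute intervals between 8 and 45 hours after fertilization, and defer measurement until late segmentation. Frequent cyclopia, somite loss and severe central nervous system defects are the expected signs of Nodal loss. For the relative, identify the stages by morphology and try the dose on a few embryos first, since tolerance transfers less reliably than phenotype.

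This schedule limits the evolutionary argument. It spares any signaling before blastula and may not block Nodal fully afterward. Cyclopia in all three species would support a shared requirement, but a milder defect in one would not establish a weaker requirement.

If the argument turns on identical treatment windows, test the early start. Expose ricefish siblings to 7.5 µM inhibitor or matched solvent from either the 4-cell stage or blastula, then assess survival and defects at late segmentation, which means 45 hours for medaka. When controls die, correct the solvent or handling. When only the early drug group dies, retain the blastula start or explore lower doses. When both drug groups survive with the expected defects, either timing serves. Without such a result, build the comparison on ricefish treated from blastula.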